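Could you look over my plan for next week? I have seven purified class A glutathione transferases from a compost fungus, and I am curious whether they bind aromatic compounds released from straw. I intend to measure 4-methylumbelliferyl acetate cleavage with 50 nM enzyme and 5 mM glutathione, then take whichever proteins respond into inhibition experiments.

That shortlist could wrongly exclude good candidates. Such enzymes can split this ester slowly by themselves, and glutathione speeds up some but masks others.

Raise the enzyme to 2 µM, use 200 µM ester, and follow parallel reactions with zero and 5 mM glutathione for an hour. Judge each against its own enzyme-free blank, as glutathione also splits the ester. Accept clear activity in either. Then measure inhibition by your straw compounds with glutathione omitted, correcting for quenching. Few species have been examined, so verify your activity against a mock purification.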